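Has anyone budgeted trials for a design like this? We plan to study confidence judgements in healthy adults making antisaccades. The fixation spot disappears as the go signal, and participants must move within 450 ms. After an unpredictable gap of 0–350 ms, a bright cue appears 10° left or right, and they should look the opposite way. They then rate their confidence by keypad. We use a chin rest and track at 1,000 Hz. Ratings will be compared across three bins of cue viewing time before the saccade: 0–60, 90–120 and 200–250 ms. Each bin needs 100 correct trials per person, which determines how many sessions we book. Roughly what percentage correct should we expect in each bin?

The go signal precedes the cue, and the 450 ms deadline forces participants to start preparing a movement before they know the answer. Accuracy in each bin therefore depends on which signals have reached the developing motor plan by the time it launches.

Visual information needs roughly 70 to 80 ms to affect an eye movement. Saccades made after 0–60 ms of viewing are consequently guesses, and should be about 50% correct. A side preference cannot change that if cue sides are balanced.

The first signal to arrive from a bright onset pulls the eyes towards it. Applying the rule to look away takes perhaps another 40 to 60 ms. The 90–120 ms bin falls between those arrivals, when plans towards the cue are accelerated and plans away are interrupted. Accuracy should therefore drop well below chance, to around 20%, and lower in some people, although results on this dip differ between laboratories. By 200–250 ms, voluntary control has had time to win, giving about 90 to 95%.

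Tracking at 1,000 Hz is too precise to blur a dip tens of milliseconds wide, and directions are unambiguous at 10°. The keypad response comes too late to alter the saccade. Practice may speed the recovery, but is unlikely to remove the initial pull.

Viewing time is reaction time minus gap, so trials cannot be assigned directly to bins. With gaps spread over 350 ms, a 30 ms window catches about 8% of trials. At 20% correct, only 1.6% of all trials count towards the middle bin, so 100 successes require about 6,250 trials. Each outer bin should fill within roughly 1,000 to 2,000.

I would budget on 50%, 20% and 90% correct, and book about 7,000 trials per person to allow for losses, or ten sessions of 700. After each participant's first two sessions, I would recalculate the booking from their count of correct middle-bin trials, since 10% accuracy would double the requirement. I am confident that this bin will fall below chance and set the schedule, but only moderately sure of the depth.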